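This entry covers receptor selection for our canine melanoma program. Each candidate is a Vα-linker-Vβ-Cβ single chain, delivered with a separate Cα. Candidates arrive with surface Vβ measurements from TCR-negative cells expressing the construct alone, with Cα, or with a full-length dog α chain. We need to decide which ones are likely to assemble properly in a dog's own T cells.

1. Retest with a nonparental dog β from another Vβ family before rejecting anything, because an α without alternative partners exaggerates mispairing.
2. Mutate CDR3α so that, with Cα, expression persists but multimer binding disappears. Binding restored by parental α then reveals Vα replacement.
3. Test both versions with parental α, β and Cα together, because both competitors operate in engineered T cells. Favor weak mutant binding and strong unmutated binding.
4. Confirm in primary dog T cells, comparing mutant plus parental α against mutant plus Cα, because this approach is unvalidated in dogs.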